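A hasty reader concludes that an anti-infective barely outperforming its solvent must be weak. Yet a solvent mixture of DMSO and polyethylene glycol can itself reduce bacterial growth and inflammation in mice, leaving less disease to treat.

Likewise, the supposedly inactive DNA strand used as a control for the immune receptor blocker IRS661 can inhibit responses at high doses, making the blocker seem feeble. Both references already do part of the treatment's job.

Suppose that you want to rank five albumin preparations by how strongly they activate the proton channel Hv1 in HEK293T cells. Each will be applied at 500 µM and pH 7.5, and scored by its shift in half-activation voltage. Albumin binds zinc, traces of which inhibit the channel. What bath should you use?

The obvious choice, a bath containing a zinc chelator, would also make the reference an intervention.

| Reference | Its own action | What is understated |
|---|---|---|
| Solvent | Eases infection | Drug benefit |
| High-dose control DNA | Dampens responses | Receptor blockade |
| Chelator bath | Favours channel opening | Albumin activity |

In these cells, 1 mM EGTA or EDTA shifts activation by about −40 mV. Albumin adds nothing on top of EGTA, probably because gating is saturated, so all five preparations could score zero.

Rank them without chelator or added divalent ions, testing EGTA separately, with and without albumin. Unlike changing a solvent, this leaves a rival explanation, zinc removal. Repeat the ranking on H140A, a mutant with weak zinc binding, and check association by FRET.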